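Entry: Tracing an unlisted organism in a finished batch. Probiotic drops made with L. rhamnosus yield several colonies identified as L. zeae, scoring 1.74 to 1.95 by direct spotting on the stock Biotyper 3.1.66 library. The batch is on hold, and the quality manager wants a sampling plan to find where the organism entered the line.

Swabbing the line now could mean chasing a contaminant that does not exist. Under these conditions, L. zeae at 1.7 to 2.0 is most likely L. rhamnosus, which can miss its own library entries despite having many. First test the colonies with L. rhamnosus primers known to exclude L. zeae and L. casei. Include L. rhamnosus as the positive control, and both relatives plus L. paracasei as negatives. Evidence for this pattern is limited, so keep the hold until an independent assay agrees. Trace a source if the colonies prove to be something else.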